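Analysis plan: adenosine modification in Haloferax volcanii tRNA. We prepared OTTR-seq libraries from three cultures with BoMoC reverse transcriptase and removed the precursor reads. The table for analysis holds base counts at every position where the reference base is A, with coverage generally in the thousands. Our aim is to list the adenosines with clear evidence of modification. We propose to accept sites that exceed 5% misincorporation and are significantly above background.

A hasty switch to a stricter 10% threshold would demote real, partly modified adenosines. That threshold is needed at G and C, where unmodified positions often exceed 5% and still pass significance tests. Our table contains only A positions, which have lower background, so the proposed single cutoff stands.

We will test each site against the 75th percentile of the adenosine rates and accept those above 5% with a Benjamini–Hochberg adjusted p below 0.05. Weaker significant sites will be listed as moderate-confidence candidates.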